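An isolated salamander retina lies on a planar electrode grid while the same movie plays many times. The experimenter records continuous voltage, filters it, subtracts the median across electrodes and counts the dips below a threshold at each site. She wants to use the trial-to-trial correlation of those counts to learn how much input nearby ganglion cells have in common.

Write the voltages as x = s + n, where s contains spikes and n is background with covariance C. Subtracting one median from every site cannot cancel locally shared background, so C retains off-diagonal terms and sites can cross threshold together, even with ordinary-looking waveforms.

Let two counts be N₁ = S₁ + A and N₂ = S₂ + A, where A counts shared artifacts independent of the spikes. For Poisson-like counts with mean m and artifact fraction c, each variance is m and the covariance is cm + (1 − c)m·r_true. Dividing gives r_observed ≈ c + (1 − c)r_true.

To suppress A, we must decorrelate the background before thresholding, which means finding W with WCWᵀ ≈ I. Given C = EΛEᵀ, the choice W = E(Λ + εI)^(−1/2)Eᵀ achieves this while preserving electrode identity, with small ε for stability.

Since C must describe n alone, whiten once, mark events beyond 3σ, and re-estimate C from x without them. Apply the resulting W everywhere and detect initially at −6σ of the whitened background.

Practical evidence is scant and cortical, and genuine submillisecond retinal synchrony could be distorted. Compare coincidences, waveforms and rate-matched correlations before and after.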